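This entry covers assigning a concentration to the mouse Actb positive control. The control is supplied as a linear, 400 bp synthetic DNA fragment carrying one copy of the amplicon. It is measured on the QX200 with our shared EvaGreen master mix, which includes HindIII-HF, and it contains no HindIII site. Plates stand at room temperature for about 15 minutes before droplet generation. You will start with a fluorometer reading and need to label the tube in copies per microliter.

Use the normal bench setup. Weak HindIII-HF activity in this mix at room temperature matters when a plasmid must be opened or tandem copies must be separated. This control is already linear and has one target per molecule, so it needs no digestion or digestion check.

1. Estimate the copy concentration from the fluorometer reading and the supplier's molecular weight. Dilute freshly to about 10,000 copies per microliter in low-binding tubes, because dilute DNA can be lost during storage.
2. Add 2 µL to each of three 22 µL reactions, which keeps the wells comfortably below saturation. Include blanks to reveal contamination.
3. Generate droplets, cycle and read them with the standard program, so that results remain comparable between batches.
4. Accept wells with at least 10,000 droplets and distinct clusters, since the calculation depends on reliable classification.
5. Multiply the mean reported concentration by 11 and by the dilution factor, because the software reports copies per microliter of reaction. Write that value and the date on the tube.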